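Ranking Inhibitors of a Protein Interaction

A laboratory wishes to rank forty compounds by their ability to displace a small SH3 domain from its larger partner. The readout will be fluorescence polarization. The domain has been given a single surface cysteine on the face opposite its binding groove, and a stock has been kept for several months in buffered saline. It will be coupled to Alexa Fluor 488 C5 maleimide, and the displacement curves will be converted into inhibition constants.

Calculating inhibition constants assumes a tracer with one defined affinity. A mixture of dimers and variously labeled molecules may violate that assumption while producing smooth curves.

Such mixtures arise easily. Without reductant, an exposed cysteine can form a disulfide dimer that may survive TCEP. Prolonged incubation then attaches maleimide to lysines and the amino terminus. The product can still bind and be displaced by unlabeled protein, so successful competition does not establish the labeling site. Prepare the tracer as follows, giving most care to the first and last steps.

1. Establish reduction. Compare untreated protein with protein given 10 mM DTT for 30 minutes at room temperature, using nonreducing SDS-PAGE. If a band persists at twice the monomer mass, vary concentration and time. Test every variant, and use TCEP only if it clears this band.

2. Reduce the whole batch under conditions that gave essentially all monomer.

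3. Desalt thoroughly, because DTT consumes maleimide. Continue immediately to limit reoxidation.

4. Add a fivefold molar excess of dye for two hours at room temperature near pH 7.4, then remove free dye. A parallel cysteine-free control should remain nearly unlabeled. Poor incorporation calls for rechecking reduction and desalting, since extra dye or time favors amine labeling.

5. Calculate dye concentration as A493/(72,000 M⁻¹ cm⁻¹ × path length), and confirm about one dye per protein. A fluorescent dimer that DTT splits indicates misplaced dye.

6. Digest with trypsin and perform tandem mass spectrometry, because intact mass cannot locate a label. Search cysteine, lysine and the amino terminus for +698.099 Da and the hydrolyzed adduct at +716.110 Da. Only the cysteine should be modified.

These conditions derive from full-length cytochrome b5 and do not imply that TCEP generally fails. The gel decides for each new protein, and those with essential native disulfides may need gentler reduction. Once the tracer passes, measure its affinity and proceed to the compounds.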